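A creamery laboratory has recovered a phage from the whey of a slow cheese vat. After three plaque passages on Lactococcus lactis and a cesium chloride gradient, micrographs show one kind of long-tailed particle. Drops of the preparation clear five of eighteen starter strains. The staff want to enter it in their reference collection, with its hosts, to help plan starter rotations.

A cleared spot records the action of everything in the drop. If phage A lyses one set of strains and phage B another, a drop holding both can clear the union of those sets. Assigning the result to one phage therefore requires knowing how many are present.

Consider what each earlier step selects. A gradient selects density, and microscopy reports size and shape. Different genomes can share all three. Plaque picking isolates a phage only if it separates independently of its companions, and distinct phages can stay together through three passages. Evidence for this is limited, and its frequency and cause are unknown. Still, none of these steps counts genomes, so the entry should provisionally describe a stock of one morphotype that clears five strains and may hold several phages.

The missing measurements follow from this.

1. The relevant genomes are inside particles, so treat the assayed stock with nuclease, then extract and sequence its DNA.
2. Keeping only the best contig would hide a companion, so assemble all clean reads de novo and inspect every viral contig. Count circular assemblies with their own terminase, portal and capsid genes. Compare coverage and search unmapped reads for a minor member. This is the deciding step: if deep sequencing leaves one genome explaining essentially all viral reads, accept one phage within the detection limit and omit the mixture tests.
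3. Bulk DNA cannot show whether several genomes are separable, so design primers specific to each large terminase gene and test lysates from several fresh plaques. Propagate and resequence those with one marker. Report co-occurring phages if the markers stay together.
4. The starter itself could supply a genome, so look for integrases, repressors and excisionases, and test uninfected cells with the same primers.
5. Clearing need not mean replication, so confirm each host by dilution plating or a rise in titer. For a mixture, use genome-specific quantitative PCR to identify which member increases over the inoculum.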